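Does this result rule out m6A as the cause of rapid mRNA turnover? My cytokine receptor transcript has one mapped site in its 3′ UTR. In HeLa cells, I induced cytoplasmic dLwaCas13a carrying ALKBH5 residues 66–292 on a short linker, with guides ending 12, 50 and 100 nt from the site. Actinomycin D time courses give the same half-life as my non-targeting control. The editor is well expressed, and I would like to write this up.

Not yet, because the methyl group is probably still there. None of your guides covers the adenosine. Leaving it exposed seems sensible for an enzyme that prefers single-stranded RNA, but this fusion works with overlapping guides and can fail across a gap of only 3 nt. The long reach reported for full-length ALKBH5 on dCas13b does not carry over.

Number the adenosine 0 and make the spacer the reverse complement of a unique 28-nt window containing it, starting with −14 to +13. Try one or two shifted windows that still include it. The boundary has little direct evidence behind it, so test your old guides alongside as likely negatives.

After about 24 hours of induction, run SELECT. Calculate 2^(−ΔΔCt) against an unmethylated position on the same transcript and uninduced cells. Values above 1 indicate less methylation, and removal will be partial.

Then repeat the decay course with the best guide, including that guide with the inactive H204A fusion, since covering the site could itself block a reader. Only then can the half-lives answer your question.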